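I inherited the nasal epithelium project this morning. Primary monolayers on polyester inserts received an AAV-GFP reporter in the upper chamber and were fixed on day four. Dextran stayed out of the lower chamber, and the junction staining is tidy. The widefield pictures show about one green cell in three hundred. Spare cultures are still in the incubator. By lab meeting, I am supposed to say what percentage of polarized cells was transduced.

My pictures contain no height information, and the barrier tests only tell me that a sealed sheet exists. A few unpolarized cells riding on it, with normally basolateral receptors exposed, could explain every green spot. Focusing on the highest plane would favor exactly those cells.

So I need side views. I'll label nuclei and E-cadherin alongside ZO-1, use a spacer under the coverslip, and collect full-height confocal stacks in 0.7 µm steps at positions chosen beforehand. After tracing the sheet with green switched off, I'll check each positive in XZ and YZ against its immediate neighbors, since membranes ripple. A level nucleus and a shared junctional belt mean integrated. A cell above the belt goes in the overlying column, and unclear ones get a third.

My answer is integrated positives as a percentage of all integrated cells. If there are none among N, the approximate 95% upper limit is 300/N percent.

Could the riders have been transduced first and pushed out afterward? Before calling them artifacts, I'll use the spares for undosed counts, earlier fixations and apical washes.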